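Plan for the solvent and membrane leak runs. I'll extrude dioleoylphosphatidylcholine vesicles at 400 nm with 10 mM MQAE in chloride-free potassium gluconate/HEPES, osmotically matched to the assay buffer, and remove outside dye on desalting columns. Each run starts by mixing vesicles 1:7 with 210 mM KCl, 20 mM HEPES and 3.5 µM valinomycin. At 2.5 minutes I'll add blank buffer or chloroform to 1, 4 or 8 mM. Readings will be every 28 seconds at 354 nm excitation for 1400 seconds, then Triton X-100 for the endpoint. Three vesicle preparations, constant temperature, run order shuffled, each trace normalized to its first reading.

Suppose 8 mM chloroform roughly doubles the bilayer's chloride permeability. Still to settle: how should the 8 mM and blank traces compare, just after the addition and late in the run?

The traces should overlap until 2.5 minutes, and then the 8 mM trace should bend downward, initially falling about twice as steeply as the blank. It should stay below the blank later, with both curves flattening and the gap narrowing if they approach the same plateau. Triton should bring both to essentially the same low endpoint.

Valinomycin lets potassium cross readily, so chloride permeability limits salt entry. At the moment of addition, both samples have the same internal chloride and the same gradient, with roughly 180 mM outside. Chloroform partitions into the bilayer quickly compared with the 28-second reading interval, so doubled permeability means doubled influx almost at once.

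Could chloroform dim MQAE directly and imitate this? It would need to be an efficient quencher to matter at 8 mM. Excited MQAE is quenched mainly by electron donors such as halide ions, whereas chloroform is a poor donor and its chlorine is covalently bound. It also doesn't absorb appreciably at 354 nm. Any direct dimming would appear as a step by the next reading, whereas faster entry opens a gap progressively over many readings. It isn't a credible explanation for the expected change in slope, and the plan can stand.

The late flattening follows from the quenching law, F0/F = 1 + K[Cl], together with the shrinking gradient. Each extra millimolar of chloride removes less fluorescence than the last, so the treated trace can eventually be shallower than the blank while still lying below it. Counting from the addition, it should reach any given fluorescence in about half the time. How far the two converge by 1400 seconds depends on the baseline leak rate.

For the permeability ratio, convert the traces to Stern–Volmer form and compare slopes just after the addition within each preparation. The expected ratio is about two.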